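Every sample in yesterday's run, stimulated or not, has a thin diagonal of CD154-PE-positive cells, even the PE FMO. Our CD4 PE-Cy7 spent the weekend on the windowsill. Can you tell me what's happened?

Your PE-Cy7 has almost certainly degraded in the light. Normally PE passes its energy to Cy7, but once the Cy7 is damaged, the antibody emits more in the PE channel. Compensation calculated for intact tandem removes too little of this, so CD4 cells look PE-positive. The diagonal is thin because both signals come from the same antibody, and it appears in the FMO because that tube still contains the CD4 reagent.

To confirm it, plot PE against PE-Cy7 in the FMO, where the false signal should track CD4 brightness. Then run single stains of the windowsill vial and a protected vial at identical settings. Uncompensated, the exposed one should give much more PE relative to PE-Cy7. If they match, check for a wrong compensation matrix or changed detector voltages.

Yesterday's data may be recoverable:

- If you ran a single stain from the exposed vial yesterday, recalculate compensation with that. A stored matrix or a different PE-Cy7 antibody won't match.
- If you didn't, make one today from that vial, preferably on cells given the same fixation and permeabilisation, and acquire it at yesterday's settings. Do this too if yesterday's control was on beads and left the diagonal.
- Accept the correction if CD4-positive and CD4-negative lymphocytes have similar PE medians in the FMO, and unstimulated wells return to their usual background. Then reset the CD154 gate.
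- If the negative population remains broad, repeat the samples that matter. Compensation can't remove the extra spread, so strong responses may be usable while weak ones are lost. Readouts in other channels are probably fine if CD4 still separates and they aren't gated through CD154.

For the next run, use a fresh, titrated vial with its own compensation control, and keep it dark at 2 to 8 °C, never frozen. Check any other tandems that shared the windowsill. Label the damaged vial and hold on to it until you've finished the rescue, since it's your only matching control.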